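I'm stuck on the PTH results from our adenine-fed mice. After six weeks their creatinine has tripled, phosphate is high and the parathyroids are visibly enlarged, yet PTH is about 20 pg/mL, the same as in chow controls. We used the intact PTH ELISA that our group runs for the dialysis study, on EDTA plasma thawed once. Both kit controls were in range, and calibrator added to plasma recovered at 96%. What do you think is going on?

I suspect the dialysis study's kit is for human PTH and barely recognises the mouse hormone. Your mice almost certainly have secondary hyperparathyroidism. The controls and spike use the kit's own PTH, so they don't test mouse cross-reactivity.

1. Check species reactivity in the insert or with the manufacturer.
2. Get a mouse assay, such as the Quidel Mouse PTH 1-84 ELISA.
3. Pilot two or three samples per group, running adenine plasma neat and at 1:5 and 1:10, since it may exceed the curve. Use unthawed aliquots where possible.

If PTH still reads low, suspect degradation and collect fresh EDTA plasma, spun cold promptly and stored at −80 °C.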